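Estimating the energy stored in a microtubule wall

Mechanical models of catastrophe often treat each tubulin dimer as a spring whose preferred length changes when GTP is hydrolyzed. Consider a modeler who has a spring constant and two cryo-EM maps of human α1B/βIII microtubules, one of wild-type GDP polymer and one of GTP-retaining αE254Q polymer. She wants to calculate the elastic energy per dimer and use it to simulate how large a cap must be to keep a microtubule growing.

The spring energy is E = ½kΔ², where Δ is the difference in dimer rise. Halving Δ quarters the energy, so the specimen matters greatly. Pure αE254Q expands by about 1%, whereas the best available mimic expands by about 2%. Her maps would probably make E roughly four times too small.

Although glutamine is the closest substitute for the catalytic glutamate, pure Q also elongates too fast, nucleates too easily and grows curved. The likely cause is a slight perturbation repeated at every dimer. She needs a new map from a lattice in which Q is diluted with the slow-growing αE254N.

Begin with 2 µM Q, 8 µM N and 1 mM GTP. Holding total tubulin constant, grow microtubules from seeds with about 40 nM fluorescent EB3 at closely spaced fractions from 5 to 30% Q. Include both unmixed mutants and recombinant wild type of the same isotypes. Describe plus-end speed with a saturating exponential in Q fraction, and take the composition that reproduces wild-type speed with straight, uniformly labeled polymer.

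Next, establish that the agreement extends further. Fit a concentration series to v = (8 nm/13)(kon·C − koff), looking for kon near 4 per µM per second at 30 °C. Compare nucleation with wild type by plotting inverse time to 10% of maximal turbidity against concentration and taking the slope. Require normal persistence length and mostly 13 protofilaments without glycerol. Verify the polymer's composition by mass spectrometry of pellets against known mixtures.

Finally, calculate an unsymmetrized reconstruction of bare, 13-protofilament microtubules. Bound EB3 would pull pure Q and the mixture to the same spacing. Subtract the GDP rise, expecting Δ near 1.7 Å, and calculate E.

Because the native cap has no high-resolution structure, this input is still a proxy. Run the simulation over a range of Δ to see how strongly the predicted cap size depends on it.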